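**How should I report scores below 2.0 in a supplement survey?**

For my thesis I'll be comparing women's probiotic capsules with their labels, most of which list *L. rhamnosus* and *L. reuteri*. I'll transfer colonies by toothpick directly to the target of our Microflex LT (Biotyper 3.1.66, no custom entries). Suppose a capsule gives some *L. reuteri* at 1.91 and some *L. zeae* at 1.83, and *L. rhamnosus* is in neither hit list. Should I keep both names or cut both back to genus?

**Best answer**

What stands out is a weak *L. zeae* from a capsule that lists *L. rhamnosus*. That is how some supplement isolates of *L. rhamnosus* read with your preparation and library: they score 1.700–1.999 as *L. zeae* and miss their own species, despite its many reference spectra.

Your two results therefore deserve different handling. Keep *L. reuteri*, as calls in this band are almost always right unless they say *L. zeae* or *L. casei*. For the other colonies, keeping the name invites a false mislabelling claim, and trimming to genus loses the comparison your thesis is about.

Streak them out again, extract DNA and use PrI/RhaII, which gives a product with *L. rhamnosus* and none with *L. zeae*. A 20 μl reaction takes buffer, 0.5 μM primers, 0.1 mM dNTP, 0.025 U/μl Taq and 2 μl template, with the published MgCl₂ and cycling. Add positive and negative controls.

List them as probable *L. rhamnosus* and run this PCR before anything else. Expect bands from nearly all, and report those as *L. rhamnosus* once a second species-specific PCR agrees.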